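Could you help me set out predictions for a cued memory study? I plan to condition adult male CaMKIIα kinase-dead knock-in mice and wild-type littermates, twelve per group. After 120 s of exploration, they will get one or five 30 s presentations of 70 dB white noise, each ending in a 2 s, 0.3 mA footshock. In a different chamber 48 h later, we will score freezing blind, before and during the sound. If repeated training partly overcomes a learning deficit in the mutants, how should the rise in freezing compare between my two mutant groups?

For each mouse, subtract the percentage of time spent freezing before the sound from the percentage during it. This separates the response to the cue from general fear of the new chamber, which five shocks could increase. If the mutation weakens learning, one pairing should leave little association, while repeated pairings allow the remaining plasticity to build a stronger one. Partial recovery would still leave the mutants below equally trained wild types, although that gap could be compressed if wild-type freezing nears its ceiling.

You should therefore predict a clearly larger rise in freezing in the five-pairing mutants, with little or no rise in those given one pairing.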